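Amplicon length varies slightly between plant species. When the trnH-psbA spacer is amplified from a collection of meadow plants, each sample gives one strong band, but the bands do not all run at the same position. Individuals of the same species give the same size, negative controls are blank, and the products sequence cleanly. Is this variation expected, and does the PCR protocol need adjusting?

Yes, this is expected, and the protocol needs no adjustment. The trnH-psbA spacer is noncoding and readily accumulates insertions and deletions, so products commonly range from about 300 to 700 bp among flowering plants, with some shorter or longer. Single bands, consistent sizes within species and blank controls all show that the PCR is working well.

The variation matters mainly during analysis. The spacer aligns poorly between distant plants, so search each sequence against references individually and align only within genera or closely related groups. Some species also carry short inversions that look like a cluster of substitutions, so check the reverse complement of any oddly divergent stretch. If a future read deteriorates after a long run of A or T, sequencing from the other end usually recovers the remainder.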